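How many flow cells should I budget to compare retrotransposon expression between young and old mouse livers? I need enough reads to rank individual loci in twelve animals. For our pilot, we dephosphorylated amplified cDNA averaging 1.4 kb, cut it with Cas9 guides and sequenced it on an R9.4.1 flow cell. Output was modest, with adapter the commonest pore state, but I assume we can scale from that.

Most people would divide the required depth by the pilot's yield, but that budgets for wasted pores. Dephosphorylated cDNA retains abundant 3′ hydroxyls, which apparently collect unproductive adapters.

Repeat the pilot, first blocking 2 µg cDNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer (37 °C, two hours). Inactivate (75 °C, 20 minutes), bead-purify, dephosphorylate and cut. Digest Cas9 with thermolabile protease and inactivate that before tailing and ligation.

Gains in mouse are uncertain, so verify that adapter occupancy collapses and budget from the new yield.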